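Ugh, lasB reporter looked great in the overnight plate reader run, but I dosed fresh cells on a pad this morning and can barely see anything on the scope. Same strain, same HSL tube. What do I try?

My best bet is that you looked too early. GFP needs time to accumulate and mature, and lasB responds weakly in fresh, dilute cells even with HSL. Even ASV-tagged GFP can turn over slowly in P. aeruginosa and take hours to plateau. Dose a late exponential culture in the plate reader medium, shake for five to six hours alongside an undosed control, then spot onto pads. Timing varies with strain and conditions, so check when your plate reader curve rose.

Meanwhile, image cells from an induced overnight well. If those look dark too, check the GFP filters, shutter and exposure, starting around 200 to 500 ms. If the optics are fine, compare against undosed and reporterless wells, since pyoverdine can masquerade as GFP.

If you need induction on the pad, put HSL in the agarose at the full final concentration, because a dosed droplet gets diluted. Leave air around the pad too, as GFP needs oxygen to mature.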